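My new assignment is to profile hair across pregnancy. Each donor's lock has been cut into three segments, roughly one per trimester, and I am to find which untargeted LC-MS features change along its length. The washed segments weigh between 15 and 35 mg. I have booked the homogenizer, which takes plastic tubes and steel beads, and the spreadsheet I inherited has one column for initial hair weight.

That spreadsheet needs three more columns, for an empty extraction tube, that tube with powder, and the difference.

The reason is that I should change tubes between grinding and extraction. Pouring methanol onto the beads would be quicker, but by then they will have roughened the wall, and the solvent would carry plastic contaminants into my extract. A faint trimester marker could be suppressed below detection, and deleting blank peaks afterward would not make it reappear.

For each segment, then, I dry to constant mass, grind without solvent, and shake the loose powder into a clean, preweighed tube. The beads and any stuck film stay behind. I weigh again and finally add 1 mL of methanol. If a 20 mg segment yields 14 mg, I divide its intensities by 14, because that is what I extracted.

I also need blanks that get the grinding and a pretend transfer, with a threefold cutoff for keeping features. I have no dependable figure for how much changing tubes helps, so I will check their background against blanks left in the grinding tubes.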